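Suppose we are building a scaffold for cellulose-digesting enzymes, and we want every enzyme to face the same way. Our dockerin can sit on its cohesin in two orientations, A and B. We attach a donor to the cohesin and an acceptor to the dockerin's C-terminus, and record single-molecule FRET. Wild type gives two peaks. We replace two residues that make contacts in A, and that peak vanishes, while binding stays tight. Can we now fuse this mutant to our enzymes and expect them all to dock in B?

Not yet, because we tested the mutation and dye together, and our enzymes will carry no dye. Even at a terminus, a dye has different neighbors in each orientation and can destabilize A alone. Add a weak mutation and the peak disappears. Remove the dye and A may still be the majority.

What about our controls? Two wild-type peaks show only that both orientations survive labeling, and B alone can keep binding tight.

So measure the mutant itself, labeled and unlabeled, with an independent readout. If the orientations differ mechanically, pull on site-specifically tethered complexes. Keep traces showing a marker domain unfolding on each partner, and assign orientations from whole traces. Include both forms of wild type, but don't substitute them for the mutant, since dye and mutation effects need not add.

Convert each fraction f in A to odds, f/(1−f). Labeled over unlabeled odds gives the dye's bias. Unlabeled mutant over unlabeled wild-type odds gives the mutation's effect. Until then, A could be anywhere from nearly absent to nearly its wild-type share.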